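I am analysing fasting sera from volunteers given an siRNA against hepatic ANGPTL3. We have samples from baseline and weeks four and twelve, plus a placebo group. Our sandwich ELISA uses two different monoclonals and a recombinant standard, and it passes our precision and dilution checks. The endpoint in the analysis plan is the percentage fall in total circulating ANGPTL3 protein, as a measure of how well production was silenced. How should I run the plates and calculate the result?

Your existing ELISA suits this job. Such assays mislead when their readings are taken as the amount of ANGPTL3 able to inhibit endothelial lipase. That activity needs trimers, and serum appears to contain mostly monomers, which two different antibodies also detect. A question about the inhibitory pool would call for one monoclonal serving as both capture and detector. Your endpoint, however, is total protein. Monomers and trimers both come from the transcript you silenced, so both belong in the count.

Put all visits from each volunteer on one plate, in duplicate, and spread treated and placebo participants across plates. Include the same control serum on every plate. Choose dilutions that keep the low post-treatment samples within the quantifiable range, and decide beforehand how to handle any that fall below it.

For each visit, calculate the percentage fall as 100 × (1 − visit concentration/baseline concentration). Compare the groups using log ratios to baseline, and convert the estimates and confidence intervals back to percentages. Report the result as the reduction in total serum ANGPTL3.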